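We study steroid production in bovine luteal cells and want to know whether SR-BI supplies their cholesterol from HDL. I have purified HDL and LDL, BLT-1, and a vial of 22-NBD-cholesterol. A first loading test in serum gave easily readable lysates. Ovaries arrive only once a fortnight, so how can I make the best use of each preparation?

Use the first preparation to choose a tracer. 22-NBD-cholesterol barely associates with lipoproteins and can mask SR-BI activity however many preparations you run. With micellar delivery to Caco-2 cells, it is unaffected by a BLT-1 dose that eliminates most 21-methylpyrenyl-cholesterol uptake.

1. Compare both probes in serum, recombinant albumin and carrier-free medium. Suspect nonspecific entry if albumin mimics serum. Do not pick the brightest condition, since even pyrene enters nonspecifically without a carrier.
2. Label HDL and LDL with the pyrene probe and try 10 µM BLT-1, running NBD alongside. Look for reduced delivery from HDL, perhaps by half, with LDL spared.
3. Rinse with buffered 2 mM taurocholate, dissolve cells in 0.5% SDS, and quantify against lysate standards (pyrene 330/400 nm, NBD 470/530 nm).
4. Calculate the number of preparations from the responsive tracer's effect and scatter.

NBD is no guaranteed passive reference, because deleting SR-BI in mouse macrophages or giving Caco-2 cells high-dose ezetimibe can diminish its uptake. With the literature divided, check it in luteal cells using ezetimibe and SR-BI knockdown.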